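Crop scientists estimate a leaf's water from the infrared light it reflects. Yet the underside of a wheat leaf can read wetter than the top of that very leaf, probably because tissue structure or composition also shapes the reflection.

Psychologists meet something similar when they count picks of a worse option as exploration. Once rewards are reversed, people who merely stick with their former favourite collect high marks without exploring any more than others. Both yardsticks respond to two things but are read as one.

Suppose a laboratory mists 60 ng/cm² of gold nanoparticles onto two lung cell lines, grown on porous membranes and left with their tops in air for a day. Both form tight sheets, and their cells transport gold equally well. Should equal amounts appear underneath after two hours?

Arrival also has more than one ingredient, so equal ability needn't yield equal scores. The equivalent of leaf structure is the film of liquid that cells make for themselves, which can be several times deeper in one line. Deeper liquid dilutes the gold and gives it farther to travel. That line will probably trail early, looking like a poor transporter, and may draw level by the next day.

The explanation is unproven, so measure the film. At exposure time, pipette it from about ten spare cultures per line. Ten times the microlitres per square centimetre gives its depth in micrometres. After exposure, analyse surface liquid, cells and underlying medium separately, early and late. If gold lingers in the deeper film, equalize the depths and repeat before blaming the cells.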